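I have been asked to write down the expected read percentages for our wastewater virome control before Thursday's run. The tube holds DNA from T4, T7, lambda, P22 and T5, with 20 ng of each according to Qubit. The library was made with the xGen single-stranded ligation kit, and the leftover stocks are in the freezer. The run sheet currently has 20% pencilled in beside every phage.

T4 makes me doubt that even split. Its cytosines are hydroxymethylated and glucosylated, and Qubit seems to register only about a third of such DNA, so we probably added 60 ng. Our ligation kit should recover it fairly well; severe loss would be my worry with multiple displacement amplification. I will therefore enter 60/140, or 43%, for T4, roughly double its nominal share, and 14% for each other phage. That could run high, and the factor is thinly supported, so I will compare absorbance-to-Qubit ratios across cleaned aliquots of all five stocks.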